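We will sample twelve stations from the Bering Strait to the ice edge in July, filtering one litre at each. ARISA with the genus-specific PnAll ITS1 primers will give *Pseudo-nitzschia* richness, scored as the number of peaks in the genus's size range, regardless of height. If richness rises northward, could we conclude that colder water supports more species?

Review: Many readers will worry about unequal ITS1 copy numbers, but these matter mainly for proportions, and you score only presence. My concern is that one marker decides membership of the genus in an unusual community. Specificity is established against a limited set of neighbours, and new surroundings supply others that get counted too. OX40-Cre mice, used to delete genes in T cells, also delete them in epidermis, so T cells can be blamed for disease arising in the skin.

Here the extra population is the diatom *Fragilariopsis oceanica*. It favours cold, salty water, so it could create your northward rise with no change in *Pseudo-nitzschia*.

The conclusion would therefore not follow. PnAll amplifies this species, giving an in-range peak at 190 bp, and unidentified peaks may come from other polar genera. Calibrate sizes against sequenced products and classify every peak. Calculate richness from confirmed targets, report 190 bp separately, and add unassigned peaks only to an upper estimate. If those peaks decide the trend, sequence them before claiming it.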